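After an hour in strong sulfuric acid, a coarse cellulose powder may still be partly undissolved, so analysis finds too little glucose. The acid probably enters the tightly packed grains slowly. Milling and longer swelling improve recovery.

In whole mouse embryos, RNA probes can miss faint early expression in the jaw that frozen sections reveal, possibly because dense tissue keeps them out. Both methods work on easier material, and both under-report where entry seems difficult.

Exercise.

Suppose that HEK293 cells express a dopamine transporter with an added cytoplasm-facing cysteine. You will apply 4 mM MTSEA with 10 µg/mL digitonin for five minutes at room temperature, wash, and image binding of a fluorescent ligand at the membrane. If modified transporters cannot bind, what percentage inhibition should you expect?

Solution. The reagent starts on one side of a barrier and its target lies on the other, so the response measures delivery as well as chemistry. MTSEA takes the place of acid or probe, and the membrane that of packed cellulose or tissue. Inhibition may fall well below 100%, falsely implying that modified protein works. No percentage can be predicted for these cells.

For the related serotonin transporter in HeLa cells, insufficient permeabilisation gives partial inhibition even with millimolar MTSEA, supposedly a permeant reagent. Check for that here by titrating digitonin from zero past 25 µg/mL against 1 µM to 5 mM MTSEA. If access is limiting, inhibition should rise with detergent. Unlike milling, this opening must preserve function, so include detergent-only references throughout. Select the lowest dose giving maximal inhibition with membrane binding retained.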